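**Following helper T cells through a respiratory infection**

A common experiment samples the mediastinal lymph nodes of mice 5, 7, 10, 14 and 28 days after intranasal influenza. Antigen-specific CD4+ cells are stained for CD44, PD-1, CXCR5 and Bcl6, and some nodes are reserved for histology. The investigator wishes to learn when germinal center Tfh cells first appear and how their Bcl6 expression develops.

One surface gate holds different stages at different times. PD-1^hi CXCR5^hi cells are numerous by days 6–7, whereas germinal centers (GCs) start afterward and peak near day 14. The early occupants have intermediate Bcl6, well above naive cells but far below the gate's later occupants. Scoring them simply as Bcl6-positive dates GC-Tfh cells too early.

First document GCs at every harvest through GC B cell counts and GL7+ IgD-negative regions. Next, place constant CXCR5-negative, intermediate and high gates on the CD44^hi responders and obtain each gate's Bcl6 mean fluorescence intensity (MFI). Tabulate these values with the following index:

(high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI).

The index should lie near unity before GCs arise and well above it at their height. Reserve the term GC-Tfh for cells with Bcl6 distinctly above intermediate in nodes containing GCs, and confirm that their frequency parallels GC B cells. Bcl6 may decline again as GCs recede.

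Because laboratories report differing results, establish the timing and size of the increase in a pilot of your own.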